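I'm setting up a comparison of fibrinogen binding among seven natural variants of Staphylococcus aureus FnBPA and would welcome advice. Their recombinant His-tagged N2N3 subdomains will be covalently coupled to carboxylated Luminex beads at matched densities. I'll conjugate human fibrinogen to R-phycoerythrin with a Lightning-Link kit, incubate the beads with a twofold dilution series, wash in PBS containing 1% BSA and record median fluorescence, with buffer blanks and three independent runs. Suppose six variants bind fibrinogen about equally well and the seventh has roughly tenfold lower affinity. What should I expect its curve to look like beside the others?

Each bead's fluorescence reports the labelled fibrinogen retained after washing, so at matched coupling densities the signal follows occupancy, rising with concentration towards saturation.

Could fibrinogen sticking to the beads, or binding through phycoerythrin, mask the difference? Buffer blanks would not reveal this, but it would have to rival the specific signal. N2N3 is a genuine fibrinogen-binding region, phycoerythrin is a routine low-background Luminex reporter, and the BSA wash removes loosely held material. All seven variants also share the same conjugate and bead chemistry, so residual sticking should add a small, similar background, mainly at the highest concentrations.

Expect six nearly overlapping curves, with the seventh shifted to the right on a logarithmic concentration axis. It should need roughly ten times more fibrinogen for half-maximal binding, or three to four of your twofold steps. Its signal will be clearly lower at low and intermediate concentrations, with the gap narrowing towards saturation. It may not plateau within your range, and faster dissociation during washing may lower it somewhat further, so report the fitted midpoints as apparent affinities.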